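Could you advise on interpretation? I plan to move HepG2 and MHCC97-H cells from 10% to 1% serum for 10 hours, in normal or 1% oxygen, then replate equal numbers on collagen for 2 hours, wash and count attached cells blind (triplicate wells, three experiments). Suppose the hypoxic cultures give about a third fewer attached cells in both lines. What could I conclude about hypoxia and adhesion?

You could conclude that 10 hours of hypoxia in low serum reduces subsequent attachment to collagen by about a third in both lines, provided the difference is consistent across your three experiments.

The alternative worth weighing is that fewer cells attach because they are dying. For that to explain the result, roughly a third of the replated hypoxic cells would have to be dead or dying, over and above the controls. That is unlikely, as these hepatoma lines generally tolerate 1% serum and 1% oxygen for a day or longer, and your exposure is only 10 hours. Both groups also share the serum reduction. Replating equal numbers removes differences in growth or cell loss during treatment, and two hours leaves little time for new ones to arise.

Oxygen is the variable that differs, and blind counting protects the comparison, so it is reasonable to report this as reduced adhesion to collagen after hypoxia, measured at two hours.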